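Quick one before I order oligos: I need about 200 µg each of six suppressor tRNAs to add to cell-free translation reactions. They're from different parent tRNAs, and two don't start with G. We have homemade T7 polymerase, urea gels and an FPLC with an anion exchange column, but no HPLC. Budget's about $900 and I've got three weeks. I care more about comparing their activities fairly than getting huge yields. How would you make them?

I'd use T7 runoff transcription with a 5′ hammerhead ribozyme on all six, which preserves each native first base and gives matching ends.

1. Assemble templates by PCR from overlapping oligos, matching each hammerhead arm to its tRNA. Use reverse primers with two 5′-terminal 2′-O-methyl residues to limit additions after CCA. This should fit $900, but price those primers first.
2. Pilot at 50 µL, then transcribe 1 to 2 mL each for four hours at 37 °C with 4 mM each NTP and 25 mM magnesium chloride.
3. If cleavage is incomplete, dilute and cycle between 60 and 25 °C.
4. Purify on 10 to 12% urea gels, which separate tRNA from ribozyme better than your column. Keep their lengths distinct, and minimize UV exposure.
5. Phosphorylate with T4 polynucleotide kinase and ATP, since cleavage leaves a 5′ hydroxyl, then extract and precipitate.
6. Refold by heating to 80 °C for two minutes, adding 10 mM magnesium at 60 °C, and cooling slowly.

Allow a week each for oligos, preparation and assays. Compare molar titrations in one extract batch, with a no-tRNA control and ideally two independent preps.

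If money is tight, transcribe the four G starters directly with excess GMP to get mostly 5′ monophosphates. If a hammerhead fails, use a leader removed by RNase P.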